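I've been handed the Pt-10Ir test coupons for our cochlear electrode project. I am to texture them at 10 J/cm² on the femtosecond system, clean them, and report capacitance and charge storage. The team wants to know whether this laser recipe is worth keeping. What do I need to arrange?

My reflex would be a minute of ethanol sonication, but that tears off bits of this texture up to around 10 µm long. The coupons would still look good, and I could blame the recipe for what my washing did.

I need a CO₂-snow jet. It takes smaller bits, up to around 4 µm, keeps the shape about as steady over short-term cycling, and leaves more capacitance and usually more charge storage. I'll mount it at about 30° to the stage, lase in segments, and spray each one as it is completed.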